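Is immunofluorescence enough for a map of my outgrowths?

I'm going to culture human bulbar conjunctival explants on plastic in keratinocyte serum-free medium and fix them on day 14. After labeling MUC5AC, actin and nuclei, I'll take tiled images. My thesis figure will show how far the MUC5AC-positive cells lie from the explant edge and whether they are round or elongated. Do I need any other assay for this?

No, immunofluorescence suits that figure. You are describing the position and shape of labeled cells, and the images show both directly.

These cultures do cause trouble when someone reads a positive stain as evidence of sustained MUC5AC output. At two weeks they still contain labeled cells, even though the message is below detection and very little full-size protein is left in lysates. A claim about output would call for a blot against the donor's fresh cells. Your figure makes no such claim, and lysing the cells would destroy the spatial information you want.

Include a well without primary antibody to set the background, and keep the exposure and threshold constant. Trace the explant border, then measure the shortest distance from it to the center of each positive cell. Use the actin channel to help outline the cells, and divide the long axis by the short axis to describe elongation. Choose your definition of round before scoring, and summarize by donor. Call them "MUC5AC-positive cells" in the legend, and go ahead with the imaging.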